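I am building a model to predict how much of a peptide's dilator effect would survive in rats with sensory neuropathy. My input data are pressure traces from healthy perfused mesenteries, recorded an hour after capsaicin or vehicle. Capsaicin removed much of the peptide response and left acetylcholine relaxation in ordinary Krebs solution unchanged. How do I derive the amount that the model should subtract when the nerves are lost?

Acetylcholine was tested without indomethacin, so prostanoids could be hiding lost nitric oxide (NO). Capsaicin releases calcitonin gene-related peptide, which can nearly eliminate stimulated endothelial NO within that hour. Roughly, then, observed loss = neural loss + endothelial NO loss, and subtracting it all could exaggerate neuropathy's effect.

Cancel the second term by giving both groups 100 µM nitro-L-arginine (at least 45 minutes) and 10 µM indomethacin. At matched tone, calculate vehicle minus capsaicin percentage relaxation. Use that provisional input, noting that it misses any neural action requiring NO.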